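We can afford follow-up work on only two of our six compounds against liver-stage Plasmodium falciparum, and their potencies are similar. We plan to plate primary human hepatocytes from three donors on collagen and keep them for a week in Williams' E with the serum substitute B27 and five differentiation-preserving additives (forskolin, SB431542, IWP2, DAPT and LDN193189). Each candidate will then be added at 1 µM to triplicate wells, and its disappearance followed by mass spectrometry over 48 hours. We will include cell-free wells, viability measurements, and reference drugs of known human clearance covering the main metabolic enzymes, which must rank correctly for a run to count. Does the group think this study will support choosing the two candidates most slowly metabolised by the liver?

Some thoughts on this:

A week in culture normally costs hepatocytes much of their drug-metabolising capacity, so the five additives are useful, although they may also shift the enzyme balance. Forskolin activates the pregnane X receptor, which induces CYP3A4, and IWP2 suppresses Wnt signalling, which supports CYP1A2 and CYP2E1. The additives could also compete with candidates for enzymes. A uniform change would leave the order intact, whereas a selective one could rearrange it. However, a large selective distortion should also misorder reference drugs covering those enzymes, and that run would be rejected.

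B27 brings albumin, which binds lipophilic compounds and lowers the free concentration available to cells. A tightly bound candidate will therefore disappear more slowly. That would need correcting to predict absolute clearance, but albumin also shields drugs from the liver in people, so the effect runs in a relevant direction. The reference drugs face the same medium, and I see nothing about these candidates that makes binding a reason to reject the comparison.

Collagen and plastic can adsorb compounds, and two days in warm medium can decompose them, either of which would mimic metabolism. The cell-free wells reveal such losses. Conversely, a toxic candidate could look stable by killing the cells that clear it, but viability is being measured.

That leaves the dose and duration. At 1 µM, most drugs are below enzyme saturation, so fractional loss should track clearance. Over 48 hours, half-lives of 24, 48 and 96 hours would leave 25, 50 and about 71 percent, which triplicate mass spectrometry should separate. If two compounds barely disappear, both are winners and their order is immaterial. Three donors also reduce the chance that one unusual metaboliser decides the outcome.

I am fairly confident that this study will support choosing the two most slowly metabolised candidates. The decision needs only a ranking, and the controls test whether these cultures can deliver one under the conditions actually used. The group should go ahead as planned.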